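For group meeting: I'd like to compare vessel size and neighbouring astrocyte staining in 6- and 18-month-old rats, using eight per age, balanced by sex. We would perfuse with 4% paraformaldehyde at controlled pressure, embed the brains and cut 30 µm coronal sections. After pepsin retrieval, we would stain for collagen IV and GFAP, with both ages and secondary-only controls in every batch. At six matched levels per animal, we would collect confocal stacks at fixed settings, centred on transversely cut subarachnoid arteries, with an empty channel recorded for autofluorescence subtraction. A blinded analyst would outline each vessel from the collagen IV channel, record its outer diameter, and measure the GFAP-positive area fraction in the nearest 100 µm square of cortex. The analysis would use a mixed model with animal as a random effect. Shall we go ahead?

Our measurement depends on subarachnoid arteries staying beside the cortex they overlie. Some could tear away during brain removal, but the surface arteries generally stay with the leptomeninges when the dura comes off, and embedding supports them during cutting. Fixation will change their calibre, although controlled perfusion pressure makes the comparison reasonable as long as we describe the result as fixed diameter. Choosing transverse profiles limits inflation from oblique cuts.

Could staining manufacture an age effect? Collagen IV can be hard to reach in fixed adult vessels, which is what the pepsin addresses. It surrounds arterial smooth muscle as well as underlying the endothelium, so we should get a usable outer boundary even if brightness changes with age. Pepsin might weaken GFAP staining, but both ages share every batch, and we have no strong reason to expect selective damage. Lipofuscin is the more obvious age-linked artefact, and the empty channel and secondary-only sections should let us recognise and remove most of it.

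The nearest square of cortex will include the glia limitans, which is bright for GFAP even in young rats. That could raise our baseline, but it occupies only part of a 100 µm square, so a ceiling seems unlikely, and those astrocytes are the arteries' actual neighbours. An increase might reflect general ageing of the cortical surface. That would undermine a claim that the arteries caused it, but we are only proposing a comparison. Matched levels and blinding restrain sampling bias, while the mixed model accounts for multiple vessels coming from one rat. With eight per age, we could miss subtle effects and will learn little about sex differences.

None of these risks looks strong enough to justify altering the design. We should go ahead as written, reporting outer arterial diameter and adjacent superficial cortical GFAP coverage by age.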